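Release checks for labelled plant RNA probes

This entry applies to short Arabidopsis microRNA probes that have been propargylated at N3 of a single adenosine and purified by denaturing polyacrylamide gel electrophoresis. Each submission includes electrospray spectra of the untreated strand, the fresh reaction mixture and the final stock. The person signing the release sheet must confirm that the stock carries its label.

N3-propargyladenosine does not survive this purification with its ring intact. The evidence points to hydrolytic ring opening followed by formyl loss, so a specification based on simple addition is 10 Da too high.

1. List shifts of +38.02 (intact), +56.03 (formamide) and +28.03 Da (aminoimidazole) from the untreated strand, so that no form is overlooked.
2. Expect +38 in the fresh mixture and +28 in the stock. This is the decisive check, because conversion continues past the formamide and appears essentially complete. Do not apply it to methyl or allyl probes, which convert only partly.
3. Run a copper-catalysed click with biotin azide and require a gel shift, because the correct +28 product still has a working alkyne.
4. If doubt remains, digest to nucleosides and extract m/z 296.13, 324.13 and 306.12 in positive-mode LC-MS, expecting the first. The 260 nm trace is unreliable because the product appears to absorb poorly and can overlap guanosine.
5. After any change of workup, search for all three forms again, since the step that drives conversion is unknown.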